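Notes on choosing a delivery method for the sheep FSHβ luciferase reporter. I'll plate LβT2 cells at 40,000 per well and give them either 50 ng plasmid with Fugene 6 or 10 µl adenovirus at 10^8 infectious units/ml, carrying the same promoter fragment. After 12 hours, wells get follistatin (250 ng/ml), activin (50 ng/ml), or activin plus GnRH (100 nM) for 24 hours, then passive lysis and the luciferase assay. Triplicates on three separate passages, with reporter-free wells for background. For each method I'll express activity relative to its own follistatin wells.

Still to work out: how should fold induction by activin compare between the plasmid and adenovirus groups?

I'll start with the doses. Ten microlitres at 10^8 infectious units/ml is 10^6 units, or about 25 per plated cell, and 50 ng is an ordinary amount of plasmid for 40,000 cells. Could either cap the response? The promoter copies would have to exhaust activin's transcription factors, or make enough luciferase to saturate the cells or detector. With a weak promoter like FSHβ at these moderate doses, I think that unlikely. Diluting the brightest lysate would readily confirm detector linearity.

The virus will probably reach more cells, while Fugene puts many copies into fewer. That changes total light, but each method is divided by its own follistatin wells, so delivery efficiency largely cancels. Hormones are added after delivery is mostly complete, and follistatin suppresses the cells' own activin in both groups, giving equivalent baselines.

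What wouldn't cancel is hormone-independent transcription driven by vector sequences. An added signal equal to the true baseline would turn a fivefold response into threefold, and reporter-free wells wouldn't reveal it. Still, nothing described puts a strong constitutive promoter beside the reporter, so I'd allow for a modest backbone effect without predicting a large one.

I expect activin to give about the same fold induction with plasmid and adenovirus, roughly severalfold over follistatin, even if the raw counts differ considerably. The same promoter fragment is reading the same signalling pathway from unintegrated DNA in both cases.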